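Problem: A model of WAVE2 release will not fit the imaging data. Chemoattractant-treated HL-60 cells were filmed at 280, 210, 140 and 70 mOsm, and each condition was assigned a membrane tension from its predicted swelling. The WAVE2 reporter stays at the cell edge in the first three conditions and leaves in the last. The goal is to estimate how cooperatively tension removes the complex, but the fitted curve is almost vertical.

Such data can arise when cells compensate for moderate dilution, leaving several conditions at nearly the same tension. Expect little force change down to 140 mOsm, then higher force and lost polarity by 70 mOsm. An axis calculated from swelling can therefore make buffering look like cooperative WAVE2 release.

Rebuild the axis from measurements. At each dose, keep chemoattractant constant and record static tether forces by atomic force microscopy in the same cells before and about five minutes after dilution. Omit multistep traces and tethers surviving beyond 15 seconds. Convert force F to apparent tension with T = F²/(8π²B), taking bending rigidity B as 2.7 × 10⁻¹⁹ J.

Add doses between 140 and 70 mOsm, since the point where compensation fails is unknown. Refit using WAVE2 images from the matching time. If tensions still form only two clusters, report that cooperativity cannot be estimated. Confirm release independently with 40% radial stretch and a pre-stretched substrate control.

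The plateau is thinly documented and is not seen by every laboratory, so verify it before pooling any conditions.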